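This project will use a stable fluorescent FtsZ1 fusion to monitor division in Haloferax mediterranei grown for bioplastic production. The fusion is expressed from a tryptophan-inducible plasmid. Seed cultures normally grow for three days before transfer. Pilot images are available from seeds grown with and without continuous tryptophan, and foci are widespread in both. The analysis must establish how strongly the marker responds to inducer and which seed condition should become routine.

Rationale. The decision will rest on focus brightness and persistence. The percentage of positive cells is insufficient, because stationary leakage can make spots as common as induction does. Leakage is expected to give several small spots, roughly a tenth as bright as the single large focus typical of continuous induction. Induced seeds will not be assumed to show normal localization.

Cultures. We will verify that the strain has trpA and grows without tryptophan, since a required supplement would activate the promoter. Tryptophan-free seeds will be diluted into fresh medium and regrown for 12 to 18 hours to set the baseline. Parallel cultures will receive doses between 0 and 0.25 mM at dilution. Continuously induced seeds will be regrown with tryptophan for comparison.

Imaging. All samples, including plasmid-free cells, will share acquisition settings that cover at least a tenfold intensity difference without saturation. Figures will use a common display range and add a labelled, rescaled view of uninduced cells. Its upper limit will begin near one tenth of the induced maximum above background and be adjusted to the data.

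Measurements. We will report spot count per cell, area and intensity together with the percentage of cells containing foci. Midcell rings will form a separate category. Cellular intensity, defined as mean pixel value minus background, will be plotted on a logarithmic scale beside the plasmid-free distribution.

Reversibility. Samples will be imaged 0, 6, 12 and 18 hours after transfer. We expect uninduced spots to give way to rings by about 6 hours and disappear by about 12, although faint rings may remain. Single bright foci that persist will be classed as probable aggregates.

Decision. Tryptophan-free seeds will become routine if their spots clear. We will adopt the lowest dose that yields measurable rings, reducing or shortening induction if persistent foci appear.

Limits. The expected ratio and timing derive from one H. volcanii fusion and may not transfer. We will measure both here using a single plasmid backbone. Imaging alone cannot confirm aggregation.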